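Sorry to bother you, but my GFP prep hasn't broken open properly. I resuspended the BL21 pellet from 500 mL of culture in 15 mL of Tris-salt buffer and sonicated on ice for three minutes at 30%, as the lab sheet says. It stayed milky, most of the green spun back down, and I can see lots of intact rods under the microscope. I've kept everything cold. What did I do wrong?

You probably did nothing wrong, and your GFP should be recoverable. Intact rods mean the cells most likely need more sonication, since 30% delivers very different power on different machines and probes. The sheet may also mean three minutes of actual sonication, excluding the rests between pulses.

A thick suspension makes this worse, so resuspend the green pellet in about 30 mL of cold buffer, or 5 to 10 mL per gram of cells, until no lumps remain. Keep your first supernatant, as it contains some GFP. If you have lysozyme, add it to 1 mg/mL and leave on ice for 30 minutes to weaken the walls, ideally at around pH 8.

Check the probe too. A small microtip struggles with this volume, whereas one around 13 mm across suits it well. Immerse it 1 to 2 cm without touching the tube, and pack the tube in ice water. Try 40 to 50% amplitude, within the tip's limit, with ten seconds on and twenty off, for about five minutes of total on time. If it foams, stop and set the probe deeper, because foam wastes energy and damages protein.

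After each minute of on time, spin 100 µL at full speed in a microfuge for a few minutes. You're finished when the supernatant stops getting greener and few rods remain in the unspun sample. The suspension should also look more translucent. If it turns stringy, that's released DNA, which DNase I at 10 µg/mL with 5 mM magnesium chloride will thin. Then clear the whole lysate at about 15,000 g for 25 minutes at 4°C.

If the rods still won't break, the tip may be loose or worn. Borrow another sonicator or a French press, or use three freeze-thaw cycles with lysozyme. If they disappear but the pellet keeps most of the green, the GFP is probably aggregated, so purify what's soluble and induce overnight at 18 to 20°C next time.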